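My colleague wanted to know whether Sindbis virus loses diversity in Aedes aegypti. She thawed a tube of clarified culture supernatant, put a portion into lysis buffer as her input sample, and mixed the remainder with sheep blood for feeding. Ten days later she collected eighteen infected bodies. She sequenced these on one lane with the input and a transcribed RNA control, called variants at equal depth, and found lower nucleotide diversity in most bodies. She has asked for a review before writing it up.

Most people would start by comparing each body's diversity directly with the input's, and here that is the right analysis.

The comparison can mislead when the input RNA is extracted from the bloodmeal. Some batches carry many rare G>U calls, probably from guanine oxidation in blood, although that cause has only been inferred. Those calls inflate the baseline, which is why a bloodmeal's twelve substitution types should be compared with those of the mosquitoes before it is trusted. Her input, however, went into lysis buffer before any blood was added. The bodies were collected long after the meal was digested. She has no blood-exposed baseline to correct, so the review follows the ordinary steps.

1. Confirm that all libraries received the same trimming, mapping and quality filters, and restrict the comparison to positions adequately covered in every sample.
2. Keep the matched depth and the separate variant calling for each sample, since deeper libraries reveal more rare alleles.
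3. Use the transcribed RNA control to estimate background error, and apply one calling threshold throughout. Retain rare variants that clear it, because much of the real input diversity may lie below 1%.
4. At each position, calculate 1 − Σp², where p is the frequency of each allele. Average over all retained positions, including invariant ones.
5. Plot the eighteen body values against the input value. Report their average difference from it with an interval, treating each mosquito as a replicate and noting that the input was measured once.

She should keep G>U calls on the same terms as all others, since removing them would discard real variation for no reason. If these routine checks hold, she can report that most bodies contained less diverse virus than the stock.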